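# Testing whether lymphopenia weakens PD-1 blockade

In mice with just-palpable, immunogenic tumors, anti-PD-1 alone can slow growth despite severe T-cell lymphopenia, making the deficit look irrelevant. Advanced tumors can fail to respond even in controls, but results differ between laboratories: in several, anti-PD-1 alone slows MC38 tumors at 100–200 mm³ in immunocompetent mice, so check yours. A challenge that every host passes, or fails, cannot show that a deficit never matters.

With advanced tumors, giving chemoradiotherapy first can separate the hosts: controls benefit from anti-PD-1 and severely lymphopenic mice do not. In C57BL/6 mice, this separation holds for subcutaneous MC38 and B16F10, and the early masking holds for MC38. Neither should be assumed for other tumors or sites.

The remaining T cells may suffice against just-palpable tumors. After chemoradiotherapy, severely lymphopenic mice have too few PD-1-positive CD8 cells, although those in tumors remain functional. Chemoradiotherapy may expose the shortage by releasing antigen, or help create it by damaging a small T-cell pool.

1. Give 200 µg anti-Thy1.2 intraperitoneally one week before thymectomy and allow six weeks of recovery. Expect blood T cells below a fifth of sham-operated levels.
2. Pilot anti-PD-1 against isotype in intact mice at several sizes, including just palpable and 100–200 mm³, keeping the site constant. Compare sham and lymphopenic mice at the largest responsive size. If both respond equally, try a more demanding setting.
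3. If advanced tumors fail to respond in controls, inject new cohorts subcutaneously in the thigh with 100,000 MC38 cells. At 100–150 mm³ (day 0), give 12 Gy locally and 4 mg/kg cisplatin intraperitoneally.
4. Give 10 mg/kg anti-PD-1 or isotype intraperitoneally on days 2, 5 and 8. On the first run, count blood T cells before and after chemoradiotherapy, and continue only if shams clearly benefit from anti-PD-1.
5. Test the host × treatment × time interaction and report every setting.
6. On days 6, 9 and 12, in additional cohorts given chemoradiotherapy alone, count PD-1-positive and PD-1-negative tumor CD8 cells separately, and take absolute counts of CD44-positive, PD-1-positive CD8 cells in draining nodes. Total tumor CD8 counts and node percentages can miss the deficit.

This setting can miss mild lymphopenia from thymectomy alone. For that, use B16F10 at 70–90 mm³ with chemoradiotherapy, expecting a smaller benefit in shams.

Use just-palpable tumors when your question concerns early treatment, and keep anti-PD-1 alone whenever it reproducibly separates the hosts. If advanced tumors resist it even in controls, add chemoradiotherapy and limit your conclusions to blockade after that treatment.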